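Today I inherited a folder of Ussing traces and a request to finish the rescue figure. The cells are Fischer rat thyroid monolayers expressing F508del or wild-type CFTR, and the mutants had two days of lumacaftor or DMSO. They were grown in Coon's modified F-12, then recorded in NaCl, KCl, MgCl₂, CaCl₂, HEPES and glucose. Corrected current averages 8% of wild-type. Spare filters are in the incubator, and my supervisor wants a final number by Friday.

What catches my eye is that the recording recipe has no phosphate. The growth medium has some, but that won't help in the chamber. In these cells I could be missing roughly three quarters of the lumacaftor-rescued current. Wild-type wouldn't suffer, so dividing by it repairs nothing.

I'll first add pH-matched phosphate apically, to about 3.6 mM, on a stimulated, corrected filter and watch for ten minutes. Any rise must disappear with CFTRinh-172, since phosphate transport can carry its own current. The effect isn't widely replicated, so I want to see it myself.

For the figure, I'll rerun all three groups with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ bilaterally, taking out 4.9 mM KCl and setting pH 7.4 at 37°C. Apical sodium has to stay, or the enhancement vanishes. My number will be 100 × I(lumacaftor)/I(wild-type), using inhibitor-sensitive currents, with DMSO plotted too.

I'll label the old 8% as phosphate-free and probably low. Multiplying it by four would only be guessing.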